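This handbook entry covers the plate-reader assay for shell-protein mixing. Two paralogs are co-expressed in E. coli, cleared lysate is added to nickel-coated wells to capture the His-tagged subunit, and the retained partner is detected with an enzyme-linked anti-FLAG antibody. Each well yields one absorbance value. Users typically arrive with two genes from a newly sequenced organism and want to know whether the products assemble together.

Settle tag positions first. Defaulting to two C-terminal tags can give a low reading from proteins that do mix, and absorbance cannot reveal damaged bait.

1. Express each subunit alone, tagged at either end, and look for insolubility and extra gel bands. Retain insoluble subunits, because a partner may rescue them.
2. Co-express all four combinations of tag positions, because their effects are hard to predict. Start at 37°C with 0.2 mM IPTG for three to four hours.
3. Include His-tagged plus FLAG-tagged bait on every plate to show the reading that efficient mixing produces.
4. Purify some of each lysate on nickel resin and run a gel, since a blank without recovered bait is uninterpretable.
5. Adopt the arrangement with intact, abundant bait and the highest partner signal as the parent for later work.

For Synechocystis, use N-terminally His-tagged CcmK4 with C-terminally FLAG-tagged CcmK3. C-terminally tagged CcmK4 seems to be proteolysed, and same-end tags give less signal. That guidance comes from qualitative blots, so verify it in plates, and do not assume that opposite ends suit every pair.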